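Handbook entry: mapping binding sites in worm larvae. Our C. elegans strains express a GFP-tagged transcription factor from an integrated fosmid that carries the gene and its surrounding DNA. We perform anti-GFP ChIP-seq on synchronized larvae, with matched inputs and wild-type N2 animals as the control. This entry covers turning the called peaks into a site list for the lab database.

1. Look up the fosmid's full source coordinates. Its reads align there wherever it integrated, and N2 lacks those extra copies.
2. Count the peaks inside. Compare with total peaks × fosmid length / mappable genome size, and with equally long flanks, since real sites cluster. If density and motif frequency are ordinary, flagging may suffice.
3. Otherwise, **set aside every peak in the interval, even reproducible ones.** Extra copies multiply the background left after input subtraction, so false calls can survive both controls in every replicate.
4. Derive the motif from the remaining peaks, so that suspect calls cannot shape it.
5. Restore a peak only on independent evidence, such as a strong motif near a distinct summit. Check random peak-sized windows in the interval, because common matches prove little. Unsupported peaks stay unresolved, even at the factor's own gene.
6. Record the interval, exclusions and restorations before assigning genes, since real sites without motifs may have been lost.

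Copy number is the likely explanation, but evidence is limited. Check that excluded peaks are motif-poor and that no pile-up remains between the fosmid's ends.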